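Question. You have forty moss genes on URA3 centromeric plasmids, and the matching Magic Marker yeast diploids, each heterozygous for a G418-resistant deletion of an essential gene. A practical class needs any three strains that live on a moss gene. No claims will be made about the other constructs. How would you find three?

Model answer. Bulk selection is quickest, but detects success only as an excess over background, where weak successes can disappear. Magic Marker plating can miss perhaps a third of real rescue, probably partly for that reason. Labs' results are mixed, so anyone claiming that a gene fails should check by tetrad dissection.

Here, however, a miss produces no false claim, and any three working genes will do. Plating is therefore enough. Sporulate the transformants and plate each on haploid-selection medium beside empty vector and the native gene. Choose three with a clear excess of colonies, and confirm plasmid dependence by failure on 5-FOA. List the rest as untested by dissection.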